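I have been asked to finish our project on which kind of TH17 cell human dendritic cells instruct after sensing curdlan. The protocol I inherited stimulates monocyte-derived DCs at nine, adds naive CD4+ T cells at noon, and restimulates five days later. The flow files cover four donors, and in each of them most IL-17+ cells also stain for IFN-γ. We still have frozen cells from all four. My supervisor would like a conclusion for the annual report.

Nine to noon is only 3 h of priming, which could by itself produce this phenotype. Dectin-1 first triggers IFN-β, which induces integrin β8. That protein appears around 8 h and peaks around 16 h, and αvβ8 then works with MMP14 to release active TGF-β. Our T cells probably started responding without this brake on IFN-γ, and five days together would not make up for it. All four donors shared the schedule, so their agreement cannot reassure me.

The first step below matters most.

1. I will prime each donor's DCs for 48 h and for 3 h, keeping unstimulated controls, then co-culture 1:1 with naive cells for five days and restimulate.
2. I will follow active TGF-β with reporter cells at several times, including T cell addition. Our ELISA on acid-treated supernatant measures total TGF-β and would miss the change.
3. Extra 3 h wells will get 20 ng/ml active TGF-β1. If I am right, co-producers should drop to about a fifth.
4. Extra 48 h wells will get 5 µg/ml TGF-β receptor II blocking antibody, which should raise them to about two thirds.
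5. I will report total IL-17+ frequency alongside double-positive cells divided by all IL-17+ cells, since that fraction can move alone.
6. I will sort IL-17+ cells and compare the non-pathogenic markers IL10, MAF and PTGDS with IFNG, TBX21, IL1R1 and CXCL3, remembering that neither profile proves behavior in vivo.

Should co-producers still dominate at 48 h, I will check type I interferon, because either blocked signaling or excess IFN-β prevents activation. The timings rest on limited evidence, so my reporter curve will decide whether 48 h is enough here.

For now, the report can say: "After 3 h of priming, DCs induced mostly IFN-γ+ TH17 cells, possibly because TGF-β was not yet active."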